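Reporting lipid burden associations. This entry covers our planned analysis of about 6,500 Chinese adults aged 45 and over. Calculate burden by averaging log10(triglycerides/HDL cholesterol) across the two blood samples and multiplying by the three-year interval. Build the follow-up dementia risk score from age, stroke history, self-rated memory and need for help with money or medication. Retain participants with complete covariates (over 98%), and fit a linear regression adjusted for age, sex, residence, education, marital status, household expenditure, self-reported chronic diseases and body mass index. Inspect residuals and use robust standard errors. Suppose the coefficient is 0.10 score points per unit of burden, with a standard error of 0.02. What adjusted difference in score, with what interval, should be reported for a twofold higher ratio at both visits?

I start with what a doubling does to burden. It adds log10(2), or 0.301, at each visit, so the average rises by 0.301 and the three-year burden by 0.903 units.

Could excluding incomplete records produce this coefficient if there were no association? Fewer than about 130 people are lost. To cancel a slope of 0.10, that 2% would need an opposite slope roughly fifty times as large, assuming a similar spread of burden. That is implausible, so complete-case analysis seems reasonable.

I also ask what the score responds to. Age is built into it, but adjustment largely removes that contribution. Stroke history could carry part of the association without any difference in cognition, so I would describe the outcome as a risk score, without claiming an effect on dementia itself. Neither point changes the conversion.

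Multiplying 0.10 by 0.903 gives 0.090, with a standard error of 0.018, and the 95% margin is 1.96 times that, or 0.035. I would report that a twofold higher triglyceride/HDL cholesterol ratio at both visits is associated with an adjusted dementia risk score 0.090 points higher (95% confidence interval 0.055 to 0.126).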